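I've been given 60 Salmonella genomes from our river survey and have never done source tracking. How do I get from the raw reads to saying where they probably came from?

Use EnteroBase, which is free and browser-based, to find each isolate's closest relatives of known origin.

1. Upload the reads, assuming they are paired Illumina files, for automatic assembly and typing. Check the data release settings.
2. Keep assemblies of about 4.5 to 5.2 Mb with at least 30-fold coverage.
3. Find genomes sharing each isolate's HC5 or HC10 cluster, meaning linked within five or ten alleles.
4. Plot them in GrapeTree, coloured by host, then check places and dates.
5. Confirm promising matches with Snippy in Galaxy. Roughly five SNPs or fewer suggests a recent shared source.

Several close, local matches from one host suggest a probable source, but databases overrepresent human cases, so leave mixed or distant matches unassigned. Do likewise for any matching the Typhimurium control strain ATCC 14028, which also occurs in rivers, and check which controls your laboratories use before calling it contamination. Naming a particular farm or outfall takes samples from it, plus upstream and downstream.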